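Dear colleague,

A phage biologist would naturally take one density band and uniform micrographs to mean one phage. Yet two phages of similar density and shape pass both inspections together, and it takes their genomes to tell them apart.

Someone blotting brain proteins can likewise mistake a band for secreted amyloid precursor protein, when the uncut protein runs almost alongside and binds the same antibody. In both fields, resemblance conceals a second occupant.

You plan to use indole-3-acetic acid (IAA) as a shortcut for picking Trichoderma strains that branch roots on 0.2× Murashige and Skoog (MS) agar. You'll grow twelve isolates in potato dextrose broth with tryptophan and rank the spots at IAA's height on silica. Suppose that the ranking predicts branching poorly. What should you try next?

Your ranking treats one location as one substance, so it counts anything that lands there. A second metabolite, like the uncut protein, would flatter a weak producer.

Cleaner identification may not rescue the shortcut, though. For reasons nobody knows, good producers in broth can give no detectable IAA in dilute MS, even with tryptophan, and branch roots anyway. Retest each isolate in both media, with and without 10 mM tryptophan. Use van Urk and Salkowski stain, insist on IAA's colour and a stronger spot with tryptophan, and put each extract on DR5::GUS auxin reporter seedlings for 24 hours. If good branchers are negative in MS, select your strains by counting roots directly.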